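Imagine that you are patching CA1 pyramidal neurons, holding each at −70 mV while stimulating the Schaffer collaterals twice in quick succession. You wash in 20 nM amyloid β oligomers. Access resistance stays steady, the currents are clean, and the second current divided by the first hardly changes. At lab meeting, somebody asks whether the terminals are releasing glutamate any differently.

Your answer should be that they still might be. Even an excellent voltage clamp uses AMPA receptors as its detector. Suppose pulse one ordinarily desensitizes some receptors, trimming response two. If amyloid has already desensitized them, that trimming weakens and the ratio rises. Increased release pulls it down, and you could see no net movement.

Treat that mechanism as an unreplicated hypothesis. Laboratories do not even agree that the trimming normally happens, so you must test it in your cells. There is broader support for low oligomer doses enhancing release, while higher doses can suppress it.

How do you find out? Above all, watch the vesicles. Compare FM1-43 unloading or pHluorin signals between oligomers and vehicle, and let that outweigh the ratio.

You can corroborate it by blocking desensitization with 100 µM cyclothiazide in both groups. Let currents stabilize for at least 10 minutes, then compare mean second amplitude over mean first amplitude before and after 30 minutes of treatment. Since cyclothiazide has presynaptic actions too, measure its effect against equally long recordings without it.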